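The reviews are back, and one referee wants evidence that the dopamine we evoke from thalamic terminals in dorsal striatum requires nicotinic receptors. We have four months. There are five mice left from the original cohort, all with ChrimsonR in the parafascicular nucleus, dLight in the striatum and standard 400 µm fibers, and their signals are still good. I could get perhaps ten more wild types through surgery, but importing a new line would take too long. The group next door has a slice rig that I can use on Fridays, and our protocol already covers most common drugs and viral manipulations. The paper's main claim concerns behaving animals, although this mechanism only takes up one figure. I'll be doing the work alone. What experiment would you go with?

I'd infuse a nicotinic antagonist at the recording site in awake mice. That tests striatal receptors in the condition your paper is about, whereas systemic block could act anywhere and may miss a real nicotinic contribution.

1. Start the ten new mice now, using the same viruses and a fiber with a guide cannula angled to end within about 0.5 mm of its tip. Gluing the pair together beforehand, or buying combined optofluid cannulas, makes the spacing reliable. Implant eight, keep two injected mice for slices, and allow four to six weeks for expression.

2. Meanwhile, give your existing five mecamylamine, 3 mg/kg IP, or saline on counterbalanced days, recording before and 20 to 40 minutes afterward. Use single 5 ms pulses at several powers as well as your original settings. Don't be put off by a null result, since strong stimulation may mask a partial block or recruit the midbrain. Dopamine evoked from frontal cortical terminals can resist even 10 mg/kg yet fall with local infusion. Thalamic terminals may differ, but I'd wait for the infusions rather than raise the dose.

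3. In the new cohort, record a baseline, then infuse DHβE or aCSF at least two days apart. I'd pilot 0.5 µl of 1 mM at 0.1 µl per minute, increasing the concentration if needed. Insert the injector before the baseline, record for 45 minutes after infusion, and confirm recovery the next day. Aim for six mice with verified placements, comparing drug with vehicle within each.

4. Interleave unexpected rewards. A surviving reward response shows that the sensor and dopamine axons still work when the thalamic response falls.

If the cannulas aren't working by week ten, move to the Friday rig with your reserved mice and the original five. Evoke release every two to three minutes and wash on 1 µM DHβE, checking now that the rig can image dLight or do voltammetry. A slice block plus a systemic effect should satisfy most referees. If only the slices show a block, report that and limit the mechanistic claim accordingly. Either route leaves the last month for histology and writing.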